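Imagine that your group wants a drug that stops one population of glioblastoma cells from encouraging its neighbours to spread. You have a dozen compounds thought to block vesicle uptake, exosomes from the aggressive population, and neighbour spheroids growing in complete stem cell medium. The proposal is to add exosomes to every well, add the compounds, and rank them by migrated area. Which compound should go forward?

Turn down the recipients' own exosome secretion, and show that donor exosomes restore migration, before you rank anything. These cells already receive their own vesicles and plenty of growth factor. Your addition may contribute nothing visible, and you would then be ranking drugs on effects unrelated to the donor.

So find a GW4869 dose, trying 10–20 µM, that cuts release per cell and preserves viability to the last day. Give inhibited and DMSO-matched spheroids either plain liposomes or donor exosomes, using 10 µg/mL of exosomal protein at plating and every second day. Keep the inhibitor on and follow area relative to time zero.

Now look at the gap between exosomes and liposomes in the inhibited wells. That rescue is your screening window. Run each compound in both conditions, and favour those that close the gap while sparing viability and the liposome baseline.

This approach rests on limited culture work, so let your pilot decide. If uninhibited cells respond well, screen those. Otherwise, remember that your winner has only been shown to work in cells short of their own exosomes.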